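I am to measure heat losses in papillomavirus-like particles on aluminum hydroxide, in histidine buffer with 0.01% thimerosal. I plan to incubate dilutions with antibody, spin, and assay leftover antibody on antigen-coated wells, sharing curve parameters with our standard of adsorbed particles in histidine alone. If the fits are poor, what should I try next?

Loading more vaccine is tempting, but that also loads more of an ingredient my standard never meets. Such passengers can impair a detection reaction. In rapid Nanopore sequencing, extra DNA extract can reportedly give a worse library, possibly because azide in its buffer inhibits the preparation.

My passenger would be thimerosal, which won't pellet. If it weakens the color, I will infer too much antigen and underestimate heat damage.

With poliovirus-like particles, thimerosal reaching the plate can reduce maximum signal and change the slope, probably through the coating antigen or antibody. For my particles that is only a suspicion. I'll first run unheated curves with and without it, leaving the fits unconstrained, plus antigen-free placebo dilutions. Interference should show as differing plateaus or slopes, or depressed placebo wells. Unless the curves coincide, I'll read heated samples against a 4 °C portion of the identical formulation, thimerosal included, diluted the same way, and take plateaus and slope from it alone.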